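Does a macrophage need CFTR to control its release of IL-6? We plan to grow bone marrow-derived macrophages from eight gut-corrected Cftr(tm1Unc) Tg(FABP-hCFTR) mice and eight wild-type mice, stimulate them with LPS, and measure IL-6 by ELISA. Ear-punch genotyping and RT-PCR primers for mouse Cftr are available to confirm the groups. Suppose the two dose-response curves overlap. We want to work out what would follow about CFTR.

The usual approach is to confirm the knockout and read overlapping curves as evidence that CFTR is dispensable. Its flaw is that both sets of macrophages express CFTR. The right procedure follows from tracing where each measurement comes from.

A wild-type cell has one source of CFTR, the mouse gene. A gut-corrected cell has a disrupted mouse gene plus a human transgene. Although its promoter is intestinal, that transgene is expressed in bone marrow-derived macrophages, giving roughly as much RNA as the native gene gives in wild-type cells. CFTR protein is present too.

Now consider what the checks can see. Genotyping reports on DNA, and mouse-specific RT-PCR reports on mouse RNA. Both will say "knockout" however much human RNA is present. The ELISA therefore compares cells expressing human CFTR with cells expressing mouse CFTR. More animals would sharpen that comparison without ever supplying a group that lacks CFTR.

It follows that a useful check must see both sources, in the cells being assayed:

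1. Extract RNA from differentiated macrophages of both genotypes and treat it with DNase.
2. Run RT-PCR side by side with primers that recognize mouse and human CFTR.
3. Include a reaction without reverse transcriptase, because residual transgene DNA could amplify too.
4. Sequence the products. Human sequence from the knockout, with that control blank, demonstrates transgene expression.

It also follows that the most important change is the donor, since a cell cannot express a transgene it does not carry. First try Cftr-null, F508del or G551D mice, confirming that the line is not also gut-corrected. This eliminates the confound, although it does not guarantee an IL-6 difference. Complete knockouts often die young from intestinal obstruction, so begin the IL-6 work with a few transgene-free donors and their wild-type controls.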